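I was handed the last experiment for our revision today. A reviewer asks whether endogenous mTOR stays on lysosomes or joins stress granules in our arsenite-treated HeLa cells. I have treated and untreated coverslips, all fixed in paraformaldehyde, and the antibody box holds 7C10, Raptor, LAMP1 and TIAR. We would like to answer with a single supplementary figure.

Could I manage with what is in the box? That would answer only half the question. The 7C10 clone shows mTOR on lysosomes but can leave granules blank even when they contain it, so I could end up sending the reviewer a false negative.

I need a second mTOR antibody with demonstrated granule staining. I'll look for Santa Cruz sc-1549-R, and failing that I'll screen antibodies to different epitopes on arsenite-treated cells. As sc-1549-R and 7C10 are both rabbit, the figure needs sister coverslips for each condition, with 7C10 and LAMP1 in one row and sc-1549-R and TIAR in the next. Each row gets its own measurement of enrichment over nearby cytoplasm, and I won't compare brightness between rows.

Another pair gets Raptor, which can leave lysosomes while 7C10 staining stays. That should keep me from calling every lysosomal spot mTORC1.

The reviewer could fairly object that the antibody difference is only qualitative and might involve cross-reactivity. I'll prepare mTOR knockdown cells and check that both signals fade.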